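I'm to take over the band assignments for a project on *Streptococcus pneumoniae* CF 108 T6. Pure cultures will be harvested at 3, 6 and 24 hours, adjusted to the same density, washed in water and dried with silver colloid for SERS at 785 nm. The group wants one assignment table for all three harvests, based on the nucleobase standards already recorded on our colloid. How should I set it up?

These spectra come from molecules that reach the silver as washed cells dry with it, usually nucleobases and their relatives. Harvest time would worry me with *Pseudomonas aeruginosa* PAO1, where pyocyanin dominates at 6 hours but is insignificant at 3 and 24, whatever the broth colour suggests. My organism is a pneumococcus, though. It makes no pyocyanin, and this strain's spectra barely change across these harvests at matched density. I'll make one table from our standards, including the guanine-, adenine- and uracil-related bands near 663, 735 and 799 cm⁻¹.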